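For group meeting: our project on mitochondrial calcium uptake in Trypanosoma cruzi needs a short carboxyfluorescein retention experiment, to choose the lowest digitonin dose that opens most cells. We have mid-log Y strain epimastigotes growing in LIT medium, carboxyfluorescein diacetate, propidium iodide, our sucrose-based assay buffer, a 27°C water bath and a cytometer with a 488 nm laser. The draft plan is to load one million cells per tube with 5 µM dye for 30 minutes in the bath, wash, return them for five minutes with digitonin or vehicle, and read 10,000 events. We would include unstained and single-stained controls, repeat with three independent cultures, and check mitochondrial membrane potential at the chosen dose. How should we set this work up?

We are treating loss of green fluorescence as evidence of an open plasma membrane, so what else could make a cell dim? Epimastigotes can export organic anions such as carboxyfluorescein, which could weaken loading or drain intact cells. Over five minutes, though, export should be modest beside release through digitonin pores, and the vehicle tube measures it. Propidium iodide provides an independent check, since a cell that merely pumps out dye still excludes it. A transport inhibitor therefore seems unnecessary.

Dye trapped in organelles could leave opened cells partly green, but we only need separable populations. Serum esterases in LIT could cleave the diacetate prematurely, which ordinary loading in washed cells avoids. Our single stains cover spectral spillover, and the membrane potential check addresses the danger that digitonin also damages the mitochondrion.

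Transferring the dose is less secure. Digitonin binds membrane sterols, so its effect depends on the amount per cell as well as its concentration. Calcium uptake measurements often use tens of millions of cells per milliliter, and the lowest dose that opens one million could leave much of that denser suspension intact. We cannot predict the size of the shift, but it could later look like weak mitochondrial uptake.

So we will load and wash as drafted, but scale up the cell number to run the digitonin step at the density intended for the calcium assay, in our sucrose buffer. Vehicle and a twofold series from roughly 5 to 160 µM should bracket the transition. After five minutes at 27°C, we will dilute a million cells from each tube into buffer with propidium iodide and promptly read 10,000 events. The lowest dose making about 90% of cells green-dim and propidium-positive in all three cultures goes forward to the membrane potential check.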